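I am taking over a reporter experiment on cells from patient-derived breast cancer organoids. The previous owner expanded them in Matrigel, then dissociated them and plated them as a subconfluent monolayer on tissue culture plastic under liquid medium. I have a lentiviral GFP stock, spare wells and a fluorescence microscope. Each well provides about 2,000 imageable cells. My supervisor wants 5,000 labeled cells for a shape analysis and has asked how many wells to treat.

Seeing organoids, Matrigel and lentivirus together makes me check the route the vector will take. When cells are buried in set Matrigel, hardly any become transduced from the medium. For labeling after embedding, I would consider mixing the Matrigel 1:1 with 0.5 wt% alginate microgels, which admits vector far better than either ingredient's reputation suggests.

These cells, however, are lying on plastic with only liquid above them. Matrigel belongs to their past, and there is no gel for the vector to cross. An ordinary monolayer transduction is the right approach, and I will do it this way.

1. I will confirm that the cells are healthy and count a spare well, so I know how many I am dosing.
2. I will choose a short series of doses. The volume of stock for each is the cell number times the desired transducing units per cell, divided by the titer. One well will receive no vector.
3. I will add the vector in fresh medium under our usual lentiviral containment, leave it overnight, and replace the medium.
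4. After about three days, I will stain nuclei and count the fraction of cells that are GFP-positive, setting the threshold from the untreated well.
5. I will pick the lowest dose that labels enough cells without visibly changing their health or shape, since shape is our readout.
6. I will calculate wells as labeled cells needed divided by the product of imageable cells per well and the measured positive fraction. If that fraction were one half, 5,000 / (2,000 × 0.5) would give five wells, and I would add a spare.

The fraction has to come from my own titration. Yields for embedded cultures count whole organoids behind a gel, and they tell me nothing useful about the percentage of single cells labeled on plastic.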